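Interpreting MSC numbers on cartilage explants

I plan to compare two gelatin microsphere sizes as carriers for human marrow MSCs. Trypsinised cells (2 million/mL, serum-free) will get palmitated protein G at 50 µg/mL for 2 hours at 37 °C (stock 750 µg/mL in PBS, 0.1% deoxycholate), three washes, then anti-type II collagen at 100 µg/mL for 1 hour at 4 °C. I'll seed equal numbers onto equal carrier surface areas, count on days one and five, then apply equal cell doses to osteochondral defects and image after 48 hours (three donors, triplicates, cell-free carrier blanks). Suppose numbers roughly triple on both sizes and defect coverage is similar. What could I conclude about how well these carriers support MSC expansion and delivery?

The cells first meet the lipid anchor and its detergent, which could impair later growth. However, the fifteenfold dilution leaves only about 0.007% deoxycholate, well below its micellar concentration, and three washes follow. Cells lost during coating drop out before equal numbers are seeded. Lasting injury would have to suppress growth enough to hide a carrier difference, which is unlikely with a transient coating and cultures that triple.

At seeding, cells can attach to spheres, settle on the vessel or leave with the medium. At counting, some can remain on the gelatin. Using day one as the baseline separates attachment from growth, provided the counts represent fully recovered, carrier-associated cells. Recovery would have to improve threefold between counts to manufacture the increase, which is implausible with a consistent method.

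Meanwhile, the anchor and antibody are divided among daughter cells, shed and internalised. Division alone leaves about a third per cell, and turnover probably leaves much less by day five. This limits claims about collagen targeting, but affects both sizes alike. In the defect, cells can stay on spheres, migrate onto tissue or wash away, so coverage reflects retention and spreading together. The cell-free blanks account for signal from gelatin.

The supported conclusion is that both sizes permit roughly threefold net expansion over four days, a doubling time of about 2.5 days, and give comparable defect coverage at 48 hours for equal cell doses. Neither shows an advantage at this experiment's resolution. Antibody targeting, superiority over free cells and cartilage formation would remain untested.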